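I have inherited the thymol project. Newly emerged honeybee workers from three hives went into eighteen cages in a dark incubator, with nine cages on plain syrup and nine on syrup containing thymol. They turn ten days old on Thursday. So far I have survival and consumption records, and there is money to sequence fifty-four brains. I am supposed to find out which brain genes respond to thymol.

I can't assume these bees matured together. Some will already be forager-like, and a chance excess in one group could pass for a thymol response. I'll collect extra bees at random, run their cuticular hydrocarbons by gas chromatography–mass spectrometry, and cluster the profiles alongside hive nurses and pollen foragers. Lower weights and shrunken hypopharyngeal glands should confirm the forager-like cluster. Only then will I pick brains, balancing states across diets and including state in the model. If thymol itself shifts the proportions, I'll pick randomly and report adjusted and unadjusted results.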